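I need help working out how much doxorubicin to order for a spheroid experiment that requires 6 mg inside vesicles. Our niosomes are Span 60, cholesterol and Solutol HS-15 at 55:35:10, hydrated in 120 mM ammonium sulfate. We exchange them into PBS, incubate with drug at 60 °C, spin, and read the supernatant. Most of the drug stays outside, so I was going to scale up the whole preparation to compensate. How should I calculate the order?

Fix the incubation before ordering, because your conditions probably waste drug. These niosomes admit doxorubicin unheated, and 60 °C appears to drain the gradient that draws it in. Exchange a fresh batch into 0.1 M Tris, pH 9.0, which can roughly double measured entrapment over PBS. Load for about an hour at room temperature in darkness.

Then divide 6 mg by your new entrapped fraction. At around 0.6, you need 10 mg plus handling losses. The evidence is limited, so pilot this first, including a vesicle-free tube for precipitation and Tris-filled vesicles for uptake that needs no gradient.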